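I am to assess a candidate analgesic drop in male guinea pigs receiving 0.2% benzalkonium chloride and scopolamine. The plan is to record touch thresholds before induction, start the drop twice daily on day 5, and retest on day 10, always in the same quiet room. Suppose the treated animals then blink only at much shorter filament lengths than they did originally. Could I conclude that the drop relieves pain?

I would be counting a lost response as a benefit while also damaging the organ that responds. Whenever a readout needs working tissue, harm can silence it just as relief can. And if that harm is greatest early on, the date of testing may decide the result.

My readout is the blink, and my test date falls when these corneas are swollen and sometimes ulcerated. They barely respond to touch at that stage even without an analgesic, probably because of acute injury. I could end up crediting an inert drop. Adding a vehicle group would expose that mistake, but would leave almost no response for a real analgesic to reduce.

So I could conclude nothing about relief. What I need to know about this model, and could not have guessed, is that the numbness around day 10 turns into hypersensitivity by day 21 under the same dosing.

I will add saline controls, arrange veterinary checks and humane endpoints, and move the baseline to day 21. Once the ulcers and edema have largely resolved and the eyes are still dry and more sensitive than controls, I will randomize to drop or vehicle for days 22–35, continuing both inducing agents. I will credit analgesia only if thresholds move toward normal without corneal deterioration, while the vehicle group stays hypersensitive.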